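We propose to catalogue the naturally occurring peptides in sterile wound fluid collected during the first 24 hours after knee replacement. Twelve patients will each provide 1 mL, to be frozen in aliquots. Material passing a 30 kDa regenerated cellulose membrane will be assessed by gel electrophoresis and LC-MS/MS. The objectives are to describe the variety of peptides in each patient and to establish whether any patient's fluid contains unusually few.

All samples will be extracted in urea supplemented with 0.05% RapiGest before filtration. Unsupplemented urea produces sparser gels and fewer identified peptides and proteins from acute wound fluid, and could make a rich sample appear poor.

Each fluid will be processed in duplicate as follows.

1. We will thaw 100 µL per preparation. This volume will not be reduced, since a half or a quarter of it yields fewer identifications.
2. We will add 300 µL of newly prepared 8 M urea in 10 mM Tris, pH 7.4, containing sufficient RapiGest for final concentrations of 6 M urea and 0.05% RapiGest.
3. The mixture will incubate at room temperature for 30 minutes.
4. It will be centrifuged through a pre-rinsed filter at 14,000 g for 30 minutes. The filter will be washed with 100 µL of extraction buffer, and the two filtrates will be combined.
5. A portion will be separated on a 10–20% Tricine gel and silver stained.
6. A second portion will be acidified, desalted on StageTips and submitted to LC-MS/MS with no digestion. We anticipate a few thousand peptides.

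Matching gel lanes can conceal an overlap of only around 60% between duplicate peptide lists. No peptide will therefore be scored as absent from a single preparation.

The additional peptides may be released from retained proteins or brought into solution, but some could be generated during handling. To examine this, one fluid will be filtered in three conditions: urea only, urea with RapiGest, and urea with RapiGest following broad protease inhibition. Equal volumes will share a gel with a blank containing only inhibitors. Extra bands that remain under inhibition will be taken as support for better extraction.

Patient comparisons will use the RapiGest data, and a fluid will be described as having few peptides only if both of its RapiGest preparations support that conclusion.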